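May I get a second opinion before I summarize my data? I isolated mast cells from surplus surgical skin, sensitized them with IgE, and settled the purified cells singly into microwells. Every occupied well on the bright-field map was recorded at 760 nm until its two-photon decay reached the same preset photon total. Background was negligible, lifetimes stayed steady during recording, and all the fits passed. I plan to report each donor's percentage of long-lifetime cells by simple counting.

Simple counting is appropriate here. Such percentages go wrong when fluorescence brightness decides which cells are found or successfully fitted. That is a real risk in living dermis at this wavelength, where long-lifetime mast cells are between two and three times fainter than short-lifetime ones and exposure has to be chosen for them.

Your cells entered the data through a bright-field map, and every one was recorded to the same photon total. A faint cell merely took longer. Any brightness difference associated with IgE sensitization therefore removed nothing from the sample, and you need no rescans or correction factor.

Go ahead by calculating the amplitude-weighted mean lifetime from each two-exponential fit. Inspect the distribution, choose group boundaries, and apply them to every donor alike. Divide each donor's number of long-lifetime cells by all the cells recorded for that donor, listing intermediate cells separately. Give the counts beside the percentages, and use donors as the independent replicates in your summary. State that the figures describe isolated, sensitized cells.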